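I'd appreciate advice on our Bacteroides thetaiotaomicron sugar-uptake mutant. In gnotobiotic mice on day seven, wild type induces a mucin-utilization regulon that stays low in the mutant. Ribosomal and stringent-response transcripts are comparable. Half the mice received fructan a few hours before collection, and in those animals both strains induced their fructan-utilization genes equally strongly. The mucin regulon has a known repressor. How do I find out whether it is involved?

A low regulon can reflect a general inability to induce genes, even with normal ribosomal transcripts, and that possibility would call for early and late reporter pulses. Your mutant, however, induced its fructan genes normally in the mouse at sampling, so go straight to the genetics.

Delete the repressor in both backgrounds and measure a target transcript in culture and on day seven. If the strain difference disappears, that supports its involvement. If the double mutant is derepressed in culture but stays low in mice, look elsewhere. Complement the transporter as well.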